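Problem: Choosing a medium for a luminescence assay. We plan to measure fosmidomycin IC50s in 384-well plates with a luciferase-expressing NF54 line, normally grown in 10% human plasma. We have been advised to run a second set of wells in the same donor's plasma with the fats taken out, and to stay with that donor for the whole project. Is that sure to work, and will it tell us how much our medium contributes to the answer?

Yes, for measuring how much the IC50 depends on removable plasma lipids, this works. In cultured NF54, 10% plasma blunts fosmidomycin, and delipidation brings the IC50 down to roughly one third. Without the second set of wells you would get a convincing curve with that protection hidden inside it. The parasite's prenol kinase scavenges lipid that partly compensates for blocked isoprenoid synthesis, and this happens before any light is measured. Staying with one lot also removes a variable between experiments, though your donor's shift need not be exactly threefold.

The extra wells will not show potency in the absence of salvage. Loss of the kinase sensitizes parasites even in delipidated plasma, and in AlbuMAX I too. Nobody yet knows whether that residual supply comes from the medium, the red cells or the parasite's own recycling. A prenol kinase knockout, if you can obtain one, removes it in any of those cases.

Set up the comparison as follows.

1. Solvent-extract 20 mL of the donor's plasma, saving untreated plasma for the other wells.
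2. Remove the solvent by overnight dialysis against 5 L of 0.9% saline.
3. Use both preparations at 10%, supplementing the extracted one's medium with 6 µM cholesterol, 30 µM oleate and 30 µM palmitate.
4. Plate both drug series together with one batch of red cells, and give each medium its own untreated controls.
5. Read luminescence the same way in both at 72 hours, and complete three such runs.

When the two IC50s are indistinguishable within assay error, carry on with your regular medium for that lot. When the extracted plasma repeatedly gives the lower value and controls grow alike, you have shown a medium effect, though you have neither named the lipid nor excluded an effect of extraction. Publish the two values separately, and run the rest of the project at one stated plasma source, lot and concentration.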